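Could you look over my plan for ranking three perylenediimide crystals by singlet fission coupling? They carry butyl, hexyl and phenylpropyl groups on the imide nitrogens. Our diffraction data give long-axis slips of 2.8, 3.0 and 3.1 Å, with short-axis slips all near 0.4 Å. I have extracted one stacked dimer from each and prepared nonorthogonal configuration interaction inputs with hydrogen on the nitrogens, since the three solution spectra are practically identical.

Rebuild the dimers with at least ethyl groups, oriented like the real chains, at the crystal slips and spacing. Your packings tend to put chain hydrogens over carbons carrying the neighbour's active orbitals. That can change the coupling up to about twofold, in either direction, while barely affecting the spectra. Hydrogen and methyl caps both lose the contact and could scramble your ranking.

View each intact dimer first, and retain the chain through any contacting atoms. Compute ground, excited singlet, triplet, cation and anion monomer states, starting with CASSCF(8,8). Mix both charge-transfer configurations into the singlet (i) and separately into the triplet pair (f). From their Hamiltonian and overlap elements, evaluate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²) for both bright and dark excitons.

Support for ethyl is limited and computational, so compare it with the full substituent for each packing at one affordable level. Lengthen the cap if the couplings disagree, and rank only crystals whose differences clearly exceed the remaining discrepancy.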